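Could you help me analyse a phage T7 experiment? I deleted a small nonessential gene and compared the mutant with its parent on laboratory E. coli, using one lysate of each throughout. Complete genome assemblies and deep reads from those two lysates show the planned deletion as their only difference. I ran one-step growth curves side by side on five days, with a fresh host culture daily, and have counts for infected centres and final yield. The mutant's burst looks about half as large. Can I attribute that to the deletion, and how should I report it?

Yes, provided the difference holds up in the ordinary analysis. Attribution becomes doubtful when two stocks have been checked only at the edited site, since passage, plaque picking or a swapped tube can leave them different elsewhere. Your reads cover the entire genomes of the lysates you assayed, and only the deletion separates them. The parent is therefore a suitable control, and you need neither further sequencing nor a repaired mutant.

1. Convert the counts to titres. Divide plaques by the volume plated in millilitres and by the dilution, expressed as a fraction. Average duplicate plates, since they measure the same sample.
2. Plot each growth curve. Confirm that both phages reach a plateau, so that delayed lysis isn't mistaken for a smaller burst.
3. Calculate burst size for each phage on each day. Divide the plateau titre by the initial concentration of infected centres, correcting both for unadsorbed phage and putting them on the same dilution basis.
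4. Divide the mutant's burst size by the parent's for each day, and take the natural logarithm. This pairing accounts for daily variation in the host culture and gives you five independent values.
5. Calculate their mean and standard deviation. The 95% confidence interval is the mean plus or minus 2.776 times the standard deviation divided by the square root of five. Exponentiate the mean and both limits to return to ratios.
6. Show all five pairs, and report the ratio with its interval. Include the existing genome comparison in your methods.

If the interval lies below one, write that the deletion reduces burst size by the estimated amount on this host under your conditions. Give the deleted coordinates and mention any overlapping gene or regulatory element, because the removed DNA may serve more than one function.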